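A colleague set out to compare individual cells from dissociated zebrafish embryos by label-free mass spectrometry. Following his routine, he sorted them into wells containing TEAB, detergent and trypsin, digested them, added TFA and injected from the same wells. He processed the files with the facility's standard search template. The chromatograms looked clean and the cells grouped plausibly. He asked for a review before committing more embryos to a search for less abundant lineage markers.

A cysteine peptide is identified only when its chemical state matches what the search expects. In these unreduced digests, cysteines can remain bridged or become oxidized, so a whole class of peptides drops out while the chromatograms look healthy.

He should add dithiothreitol (DTT) to the mix and continue to omit alkylation, which brings handling losses and side reactions. DTT protects thiols during digestion, and acid takes over afterwards. The reward could be almost a fifth more precursors and somewhat under a tenth more proteins. These amounts are starting points:

1. Make a fresh mix of 100 mM TEAB at pH 8.5, 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. The two enzymes together leave fewer missed cleavages, and low detergent limits accumulation in the LC.
2. Deposit each cell in 1 µL, using automated dispensing and incubation if available.
3. Incubate for two hours at 50 °C, guarding against evaporation.
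4. Promptly add 3 µL of 0.5% TFA to reach about pH 2. Keep the plate cold and inject from the wells.
5. Edit the template so that cysteine is unmodified. Fixed carbamidomethylation would conceal the recovery.

Because findings vary between laboratories, he should first devote one plate of size-matched cells to 0, 0.5, 1 and 2 mM DTT. Injection order should be random, and the search should exclude match-between-runs and multi-cell references, which blur differences. The right dose is the smallest at which cysteine precursors level off with no loss of total identifications or rise in missed cleavages.

If none appear, he should inspect the search settings and then the freshness of the DTT. A decline over successive injections suggests reoxidation and calls for checking acidity and queue time. Long storage remains unvalidated. Any later return to neutral or basic pH would require alkylation, and work on native disulfides would rule out DTT.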